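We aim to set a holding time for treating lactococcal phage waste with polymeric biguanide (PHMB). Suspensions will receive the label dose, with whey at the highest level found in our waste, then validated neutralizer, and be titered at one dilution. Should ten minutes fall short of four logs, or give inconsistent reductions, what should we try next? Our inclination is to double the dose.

Organic load is the customary objection, but you already test the worst case. My concern is that you would be optimizing a count that can fall through crowding as well as destruction. Unresolved groups register as individuals, as when purified gene delivery vectors cluster and light scattering reports each cluster as one large particle. Your equivalent is many live phages making one plaque, so you could select a dose that looks effective and discharge infectious waste.

PHMB can aggregate intact phages, and neutralizer validation doesn't test for it. Before adopting a higher dose, run both doses with samples before addition and at 2, 10, 20 and 30 minutes, plating consecutive tenfold dilutions. If titers repeatedly rebound or disagree between dilutions, quote no log reduction and consider testing a sodium hydroxide product, which works at low concentrations and gives consistent curves. If they are steady, seek electron microscopy before treating plaque loss as destruction.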